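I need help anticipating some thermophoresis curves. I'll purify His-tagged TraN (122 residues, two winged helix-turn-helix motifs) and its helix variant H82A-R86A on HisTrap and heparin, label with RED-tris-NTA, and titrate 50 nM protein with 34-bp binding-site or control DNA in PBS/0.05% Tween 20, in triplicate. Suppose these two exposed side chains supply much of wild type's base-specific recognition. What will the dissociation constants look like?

I'm picturing four curves, with each protein titrated against each DNA. Removing two side chains that supply much of the base recognition should cost far more affinity at the binding site than on control DNA. As a rough guide, losing 1.4 to 2.8 kcal/mol weakens binding tenfold to a hundredfold.

What else differs between the proteins? The variant could have a different folded fraction or carry different amounts of bacterial DNA. But exposed alanine substitutions usually preserve a helix, and heparin purification helps remove bound nucleic acid. With DNA as the titrant, a modest inactive fraction mainly reduces amplitude and wouldn't mimic a tenfold affinity loss. Both proteins also carry the dye on the same tag, so the substitutions shouldn't alter labelling.

One error that won't cancel is ligand depletion, which affects the tightest interaction most. With 50 nM active protein binding one-to-one, half-saturation occurs at the Kd plus 25 nM total DNA. True constants of 10 and 500 nM would thus give midpoints of 35 and 525 nM. That compresses the contrast but preserves it. I'd use the quadratic binding fit and report a value of a few nanomolar or less as an upper limit.

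I expect wild type with binding-site DNA to give the lowest Kd, plausibly nanomolar. The variant's curve should shift clearly rightwards, roughly tenfold or more, towards its control-DNA value. Both proteins should bind control DNA weakly, perhaps in the micromolar range or without saturating, with the variant possibly weaker still because it loses a positive charge. The signature will be a much smaller ratio of control Kd to binding-site Kd for H82A-R86A.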